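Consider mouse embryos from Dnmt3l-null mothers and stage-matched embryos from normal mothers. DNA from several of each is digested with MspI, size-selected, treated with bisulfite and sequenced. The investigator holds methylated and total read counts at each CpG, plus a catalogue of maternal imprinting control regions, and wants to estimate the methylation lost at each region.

At a maternally imprinted CpG, one allele is methylated and the other is not, so controls average (100 + 0)/2 = 50%. Without the maternal mark, the expectation approaches zero. This holds throughout the true region, T.

Digestion and size selection expose only a patchy set of sites, C. The available evidence is therefore T ∩ C. Filtering by the approximate annotation, A, leaves T ∩ C ∩ A. If the patches fall in a gap or beyond an edge of A, almost nothing survives, however deep the sequencing.

Widening A indiscriminately also fails. If only a fraction f of the included sites is imprinted and the rest are unchanged, the expected loss shrinks to 50f points.

It follows that the pattern must guide the boundary. Plot gaps and 1–2 kb flanks, then merge or extend through adjoining sites that reproducibly fall from half methylation to near zero. Stop when pattern or coverage ends. For the n sites within these fixed limits having at least 20 reads in every sample, calculate:

Score = (100/n) × Σ(methylated reads / total reads).

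Subtract mutant from control, reporting both original and revised versions. Selection can favour chance differences, and practical evidence covers few loci, so test important revisions in independent embryos.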